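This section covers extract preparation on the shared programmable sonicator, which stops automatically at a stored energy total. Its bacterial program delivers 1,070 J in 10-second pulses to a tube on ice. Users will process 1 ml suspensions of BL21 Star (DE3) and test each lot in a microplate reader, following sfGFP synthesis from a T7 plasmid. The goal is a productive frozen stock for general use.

The customary rule is to omit run-off for T7 expression in BL21 Star, but that rule ignores lysis energy. The stored program over-sonicates a 1 ml sample, and such extract is more productive after run-off.

1. Divide delivered joules by sample volume, because the dose determines the treatment. Use steps 2 to 5 for tubes given about 1,070 J/ml.
2. Clarify the lysate as usual to remove the bulk of the debris.
3. Incubate it at 37°C for 1 hour. Do this even if you fear sonication overheated it, since the complete treatment still raises yield.
4. Spin at 12,000 RCF for 10 minutes at 4°C. This spin alone might account for the benefit, but doing both steps covers either possibility.
5. Freeze the supernatant and mark the lot as salvaged, since complete recovery is not assured.
6. For routine lots, store a program of about 540 J per 1 ml tube. That dose generally gives high yields, so use it and freeze this strain's lysate directly after clarification.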